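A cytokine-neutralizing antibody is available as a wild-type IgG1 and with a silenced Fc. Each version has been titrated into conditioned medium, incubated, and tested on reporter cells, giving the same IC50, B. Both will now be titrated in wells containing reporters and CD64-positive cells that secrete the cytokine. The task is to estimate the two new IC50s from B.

First, apply a penalty for the change of assay to both antibodies. B describes binding that began before receptors were present. In shared wells, cytokine emerges continuously at high local concentration and can reach receptors before it is intercepted. Call the resulting potency loss P.

A silenced Fc provides no compensation, so IC50(silenced) = B × P.

Wild-type IgG1 binds CD64 and captures cytokine at its source. Call that advantage A, giving IC50(wild type) = B × P/A.

For planning, take P as 5-20 and A as about equal to P. The silenced antibody then lands near 10B and the wild type near B. Assuming that the silenced antibody stays unchanged amounts to setting P = 1, which underestimates both values about tenfold.

Dividing the two equations cancels P, so the ratio between antibodies cannot reveal this error. Report each IC50 divided by B as well, and titrate down from about 2,000B to capture both plateaus.

These factors rest on limited evidence, and the cause of P is inferred. Check that swapping the Fc changes potency in co-culture while leaving it unchanged in conditioned medium.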